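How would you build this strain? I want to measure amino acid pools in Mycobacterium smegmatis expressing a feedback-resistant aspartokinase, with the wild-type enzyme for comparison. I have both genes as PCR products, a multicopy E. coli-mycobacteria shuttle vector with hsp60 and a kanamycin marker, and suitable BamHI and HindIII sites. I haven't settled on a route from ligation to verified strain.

Before choosing, ask which cells will express the gene along the way. You have a pathway's entry enzyme, stripped of end-product control, behind a promoter you can't turn off. That combination can divert metabolites in any host that reads the promoter, favouring cells with empty or damaged plasmids.

E. coli does read hsp60, so your kinase might draw down its aspartate or overload the downstream pathway. If so, routine cloning would deliver only the comparison plasmid, and you could spend weeks blaming the ligase.

For aspartokinase, that is just a suspicion. It comes from feedback-resistant mycobacterial trpE, which can fail completely under hsp60 in DH5α although its wild type clones. The cause is probably toxicity, even with rich medium and no partner subunit supplied. Those constructs can be recovered by putting the ligation straight into BCG.

I'd therefore prepare electrocompetent M. smegmatis, clone directionally, and reserve most of the mutant ligation for it. Desalt, pulse at 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette, and plate everything on 25 µg/mL kanamycin for three to five days. Try a small portion of both ligations in DH5α too, since getting only wild type would suggest selection against the mutant. Verify the mycobacterial colonies themselves, using junction PCR and amplicon sequencing of the promoter and full insert.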